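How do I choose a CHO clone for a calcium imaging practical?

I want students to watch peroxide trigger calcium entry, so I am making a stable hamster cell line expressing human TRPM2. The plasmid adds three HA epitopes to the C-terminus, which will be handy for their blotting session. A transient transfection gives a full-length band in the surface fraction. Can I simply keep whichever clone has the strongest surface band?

A surface band shows that a channel was delivered, but says nothing about whether it opens. With C-terminal triple HA, human TRPM2 reaches the membrane yet barely answers peroxide and gives much smaller ADP-ribose currents. Even your brightest clone could disappoint.

Before selection, reclone using a reverse primer that encodes one HA followed directly by a stop, ahead of the cloning site. This recovers most activity. The evidence is limited and comes from HEK-293 cells, so check peroxide responses in CHO alongside untagged and mock controls, then choose clones by function.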